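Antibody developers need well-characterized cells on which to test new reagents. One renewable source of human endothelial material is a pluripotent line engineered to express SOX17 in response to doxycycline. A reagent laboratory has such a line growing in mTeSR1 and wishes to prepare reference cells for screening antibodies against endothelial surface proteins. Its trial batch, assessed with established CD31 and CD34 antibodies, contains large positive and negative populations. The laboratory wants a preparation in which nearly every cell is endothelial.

A uniform preparation depends heavily on how the stem cells are maintained. Those taken directly from mTeSR1 may leave a third to a half of the harvest outside the CD31+CD34+ gate. After several passages in E8, which contains no albumin, the remainder can be closer to a tenth. Titrating FGF2 upward is the natural response to a mixed culture, but it achieves little beyond 25 ng/mL and does not replace adaptation.

**Prepare the stock.** Frozen cells are revived with overnight Y-27632 and may recover in their previous medium. They are then grown in E8 for multiple passages before any banking or conversion. Three is a practical initial choice rather than a proven threshold.

**Convert the cells.** On day 0, E8 is exchanged for Advanced DMEM/F12 with GlutaMAX, ascorbic acid and doxycycline at 500 ng/mL or above. Exposure should last at least four to five days. On day 2, the culture is dissociated and spread at a lower density, and FGF2 is provided at 25–50 ng/mL for the rest of the run. SOX17 yields little CD31 without it, even if VEGF or EGF is supplied instead.

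**Qualify the batch.** Validated antibodies are used to follow CD31/CD34 co-staining and VE-cadherin from day 5 through day 8, and these readings determine when to collect. CD31 is essential because incompletely converted cells can display the other two proteins. Controls omit doxycycline or FGF2. Endothelial behavior is confirmed by tube formation, acetylated LDL uptake and TNF-α-induced ICAM1.

**Expand if necessary.** EGM-2 with SB431542 supports continued growth. Maturing cells keep CD31 and VE-cadherin but lose CD34, so CD34 reagents should be screened on early harvests.

Experience with E8 adaptation is limited to a single line and laboratory, and the responsible ingredient is unidentified. Before adopting it, the laboratory should convert adapted and unadapted cells in parallel and stain them on the same days.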